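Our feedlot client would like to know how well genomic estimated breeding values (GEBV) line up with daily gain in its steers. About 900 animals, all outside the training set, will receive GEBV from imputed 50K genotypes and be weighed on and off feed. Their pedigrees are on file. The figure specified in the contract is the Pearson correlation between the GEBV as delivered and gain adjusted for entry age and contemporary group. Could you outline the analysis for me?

An ordinary correlation will do this job. Trouble with data like yours arises when you estimate a genetic correlation in a pedigree-based bivariate model and fix the GEBV residual near zero. That model assumes a GEBV heritability of 1, while estimates in beef cattle with imputed genotypes and recorded pedigrees can be as low as roughly 0.4.

Your contract asks for the correlation between two observed columns. Calculating it uses no relationship matrix and makes no division into additive and residual variance, so the assumption never enters. Wrong parents or weak pedigree links cannot alter the arithmetic, and any genotyping or imputation error is already part of the delivered predictions whose performance the client wants measured.

Drop contemporary groups containing only one steer, adjust daily gain for entry age and group, and pair each adjusted record with its GEBV. Divide their covariance by the product of their standard deviations. Send the client that value and the number of steers, labelled as the correlation between GEBV and adjusted daily gain.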